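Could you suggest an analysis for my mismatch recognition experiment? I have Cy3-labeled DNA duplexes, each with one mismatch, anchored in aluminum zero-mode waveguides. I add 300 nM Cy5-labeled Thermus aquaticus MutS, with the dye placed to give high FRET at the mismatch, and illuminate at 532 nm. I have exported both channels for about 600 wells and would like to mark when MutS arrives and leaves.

I would make donor dimming a requirement for every arrival. MutS adsorbed to a well can brighten the acceptor channel even with 532 nm light alone, but it takes nothing from the donor. FRET efficiency would report that as binding, especially since aluminum quenches Cy5 and can hold true binding to around 0.5–0.6.

1. Correct the acceptor (A) and donor (D) for background and bleed-through.
2. Cut out stretches where Cy3 sinks to background, since blinking and bleaching can imitate binding.
3. Find each duplex's unbound brightness, D0, from the median of its upper donor plateau.
4. Compute A × (D − D0)² frame by frame.
5. Choose one threshold for each well, between the near-zero baseline and the events with clear opposing steps. Upward crossings are arrivals, and downward crossings are departures.

Support for this score comes from example traces in one protein–RNA system, so test it on yours. Inspect the waviest traces, and run DNA that MutS should not recognize with the same 300 nM protein. Expect to miss binding poses that barely lower the donor.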